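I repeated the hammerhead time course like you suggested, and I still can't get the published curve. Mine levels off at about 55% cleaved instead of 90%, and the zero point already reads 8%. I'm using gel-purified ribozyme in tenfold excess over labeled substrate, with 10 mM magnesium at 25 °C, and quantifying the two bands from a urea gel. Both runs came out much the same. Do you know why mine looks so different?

My best bet is that part of your substrate is trapped in an inactive fold or complex, with a separate timing problem behind the 8%. Subtracting that background still leaves you near 50%.

- For the plateau, heat both RNAs together in buffer without magnesium at 90 °C for a minute, cool to 25 °C over 15 minutes, then start with magnesium. Also try five times more ribozyme, since tenfold excess may not saturate binding at low concentrations.
- Some substrate may instead be uncleavable, through incomplete deprotection or incorrect ends. Gel-purify it or try a fresh batch.
- The 8% probably reflects cleavage before or after sampling. Take the zero before adding magnesium, and quench into several volumes of formamide with 50 mM EDTA. Run substrate alone too, because a band there means the stock is already degraded.

The quickest test is to take a plateaued reaction, dilute an aliquot into fresh ribozyme with enough EDTA to bind the magnesium, reanneal and restore the magnesium. Further cleavage suggests trapped complexes, while little change points to damaged substrate.

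If fresh substrate also stalls, check that your construct and pH match the paper, as hammerheads that hold their products can level off through religation. Meanwhile, fit an exponential with both the starting value and endpoint free, since your rate may still match theirs.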